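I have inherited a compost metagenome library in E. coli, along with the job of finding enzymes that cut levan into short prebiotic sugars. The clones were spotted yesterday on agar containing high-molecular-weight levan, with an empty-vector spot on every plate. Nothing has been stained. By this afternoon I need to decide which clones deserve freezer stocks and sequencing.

My instinct is to hunt for clearing, but that could lose good clones, because partly digested levan can turn agar more turbid. I will keep anything with either a cloudy or a clear halo relative to the control. Then I will melt plugs from each halo, distant agar and control agar, and compare them by thin-layer chromatography. An oligosaccharide ladder confined to the halo supports endo-levanase activity. Little is known about how widely the clouding occurs, so I will check one plate this way before discarding any compost clones.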